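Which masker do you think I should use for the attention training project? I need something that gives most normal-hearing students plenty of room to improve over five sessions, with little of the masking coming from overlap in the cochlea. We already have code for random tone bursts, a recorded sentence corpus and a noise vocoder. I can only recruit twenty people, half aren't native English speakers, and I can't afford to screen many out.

I would use your random tones, confined to about three octaves around a repeating target. With a broad range, several of your twenty could start with little to learn. Narrowing it can add roughly 20 dB of masking and evens out listeners, probably because the target stops standing out. Tones also avoid language. Use four, redrawn every burst outside a protected band. The added masking may not all be attentional, so check that notched noise of matching range and level masks much less.

Otherwise, use competing sentences, vocoded into interleaved frequency bands, provided your corpus has a small closed response set such as colors and numbers. A similar competing voice confuses nearly everyone, and separate bands keep cochlear overlap low. I would set that up like this:

- Divide speech into about 16 bands from 200 to 8000 Hz. On each trial, randomly give eight to the target and six of the rest to the masker. Use steep filters and narrow noise carriers, or tone carriers if overlap remains high.
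- Use the same talker and location for both sentences, with a call sign identifying the target. Fix the masker near 60 dB SPL and adapt the target in 4 dB and then 2 dB steps.
- Familiarize everyone with the vocoded target alone until they reach about 90% correct. This keeps vocoder learning out of your training effect, and a small vocabulary greatly reduces the non-native disadvantage.
- Before and after training, also test with matched noise in the masker's bands. The gap between speech and noise thresholds estimates informational masking, which is what should shrink.
- Train for 30 to 40 minutes per session with feedback, reserving one talker to test transfer.

With either masker, pilot on four colleagues, including two non-native speakers, and look for a gap from noise of at least 10 to 15 dB. Plenty of masking doesn't guarantee learning, so run them for two or three sessions. Analyze change within each person, and balance language background across any groups.

If your corpus is open set, record digit strings instead, as vocabulary would otherwise dominate. If the tones mask too little, use about eight components outside a protected band, gated with the target and held at the same frequencies within each trial, which makes the target hard to segregate for most listeners.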